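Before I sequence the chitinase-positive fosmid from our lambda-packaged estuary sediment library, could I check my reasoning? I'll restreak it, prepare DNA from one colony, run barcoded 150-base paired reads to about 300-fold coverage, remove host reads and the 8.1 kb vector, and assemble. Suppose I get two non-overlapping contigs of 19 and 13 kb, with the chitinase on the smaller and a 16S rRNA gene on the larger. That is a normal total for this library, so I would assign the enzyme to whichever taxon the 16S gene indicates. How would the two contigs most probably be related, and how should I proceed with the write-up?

A fosmid is circular, so removing the vector should leave one linear insert. Two contigs need another break, and at 300-fold coverage a random gap is unlikely.

Could they be separate clones? Restreaking makes a mixture unlikely, and 19 or 13 kb plus one vector would be too small for efficient lambda packaging. Together with one vector they make about 40 kb, which fits. However, two unrelated fragments alternating with two vector copies make about 48 kb, which also packages and would give exactly two contigs after vector removal. That requires an unusual ligation product from undersized fragments, so I rank it lower, but the total length cannot exclude it. A direct fusion of unrelated fragments would normally assemble straight through, so it would not explain the break.

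Your pipeline offers a simpler cause. Conserved stretches of rRNA genes resemble those of E. coli, so host subtraction can discard real insert reads, while leftover host reads can tangle the assembly there. A break in or beside the rRNA operon would fit that well. The larger contig is unlikely to be merely host DNA if its flanking genes are foreign and its depth matches the smaller one.

So I think the contigs are most probably two parts of one insert, split by filtering or a repeat, but that is not yet enough to name the enzyme's source. Before writing, establish the join by reassembling the unfiltered reads with the vector retained and confirming it with PCR and Sanger sequencing. One insert should give two vector junctions and a bridge between the contigs, whereas four junctions would indicate separate inserts.

If they join without an abrupt change in composition or gene affinities, report the chitinase as probably from the taxon indicated by the 16S gene. Otherwise, report it as an estuary metagenomic enzyme of unassigned origin.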